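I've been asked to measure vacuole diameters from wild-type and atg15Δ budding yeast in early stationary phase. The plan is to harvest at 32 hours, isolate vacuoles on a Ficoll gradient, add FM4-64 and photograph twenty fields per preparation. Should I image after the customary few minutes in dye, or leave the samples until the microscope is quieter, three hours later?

Old cultures, a mutant and one short wait make me wonder whether I'd be scoring slow labelling as no labelling. In whole cells I would be. Delivery that takes half an hour in log phase takes about three at this age, and longer in atg15Δ or pep4Δ, so each strain needs its own chase.

But that delay lies along the route from plasma membrane through endosomes, and my dye goes in after isolation. It will meet bare vacuolar membrane and insert directly. There is no transport step for age or genotype to slow. I'll stain both preparations for the same few minutes and image them straight away.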